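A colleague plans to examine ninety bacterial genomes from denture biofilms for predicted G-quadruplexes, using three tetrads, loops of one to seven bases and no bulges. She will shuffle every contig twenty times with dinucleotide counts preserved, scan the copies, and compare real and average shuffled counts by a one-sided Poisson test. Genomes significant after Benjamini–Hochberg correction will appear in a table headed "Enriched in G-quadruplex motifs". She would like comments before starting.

The baseline and statistics are suitable, but the table heading needs a second comparison behind it. With oral bacteria, she should expect about four fifths of her entries to lose significance once the randomization preserves composition within 1-kb windows. As planned, she risks reporting an excess that local composition already accounts for.

She should divide each contig into non-overlapping 1-kb windows, apply her existing shuffle inside each, and rejoin them in order. Keeping the algorithm and scanner settings the same ensures that only the scale changes. Twenty copies is a fair start. Where the mean count is almost zero, she should generate more and put little trust in large fold changes. The Poisson test and the correction across genomes can then be repeated with the new means.

The table should show the observed count, both expectations and both adjusted p-values. Close expectations with matching verdicts support a conclusion at either scale. Close expectations with conflicting verdicts make a borderline case. A local expectation that closes much of the gap to the observed count shows dependence on scale. For any genome with an excess under either null, she should also list recurring motif sequences, since repeats sometimes add to the count.

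Will this addition guarantee the right biological answer? It will not. The best window size has not been established, and the local shuffle draws on the guanines of the motifs themselves, so it may swallow genuine signal. The smoothing away of G-rich patches is the likely reason whole-contig expectations are lower, but those patches could be diffuse background, repeats or motif clusters. Comparing the nulls won't decide among them, and losing a call won't show that the motifs arose by chance.

I recommend proceeding with both nulls. She should describe excess that disappears locally as shared with its surroundings, claim none where both tests are negative, and reserve her heading for genomes passing both, with no inference of selection.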